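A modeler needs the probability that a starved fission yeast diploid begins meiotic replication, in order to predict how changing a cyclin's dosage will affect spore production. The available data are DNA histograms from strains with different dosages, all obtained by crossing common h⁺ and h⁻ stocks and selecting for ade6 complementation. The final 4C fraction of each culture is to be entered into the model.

A bulk histogram pools cells that express both mating types, cells that express only one, and cells that have mated. The second group cannot enter meiosis. Thus the 4C fraction is roughly F = cp + m, where c is the unmated fraction expressing both types, p is its replication probability, and m is the contribution from mating and clumps.

Adenine selection fixes neither c nor m, so F cannot determine p. To bring c toward one and m toward zero, cross nonswitching mat1-P H1Δ17 and mat1-M H1Δ17 parents, each allele linked to a different antibiotic marker. Select with both antibiotics, remeasure with clumps excluded, and fit those values.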